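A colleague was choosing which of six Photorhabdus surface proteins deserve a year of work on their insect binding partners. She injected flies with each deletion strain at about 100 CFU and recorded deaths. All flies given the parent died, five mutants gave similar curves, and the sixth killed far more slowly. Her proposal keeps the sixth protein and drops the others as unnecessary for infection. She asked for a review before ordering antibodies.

The sixth protein merits its place, but the other five have not had a sensitive test. When the parent kills everything, a somewhat weakened strain may do so just as quickly. Finding one severe defect does not show that modest ones were detectable, so this shortlist could discard real contributors.

Before ordering, reduce the parent's inoculum about threefold at a time until mortality is around 90–95%. Stopping at a few dozen cells may still leave the assay saturated. Retest the panel at the dose you find and at triple that dose, with over 50 flies per group and about four days of observation. Verify matching inocula by plating, and check that empty injections cannot explain the survivors: their expected fraction is exp(−m) for a mean of m cells. Use log-rank tests against the concurrent parent at each dose, record timing and final survival, and repeat from independent cultures.

Then rank the candidates. Those attenuated at both doses come first, while those attenuated only at the lower dose remain as probable smaller contributors.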